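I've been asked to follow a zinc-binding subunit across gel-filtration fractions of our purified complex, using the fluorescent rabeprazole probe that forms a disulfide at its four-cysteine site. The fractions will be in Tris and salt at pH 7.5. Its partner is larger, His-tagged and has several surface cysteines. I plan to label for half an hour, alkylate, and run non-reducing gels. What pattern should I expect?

I would be treating the label as an address, after giving it half an hour to move. Anything that stays visible when it leaves its source makes that source look more widespread than it is. In roots, some of a fluorescent reporter meant to stay inside one cell's membrane network remains free and passes into neighbours, which then seem to express the gene.

My source is the zinc site, and the neighbours are free thiols, including the partner's and any ligands exposed as the modified site loses zinc. They can take over the disulfide or release the probe. So I expect a faint, smeared target and a labelled partner wherever the two elute together. I could miss the target in dilute fractions, or credit the partner with a reactive zinc site. Alkylating afterwards would reverse none of that.

N-ethylmaleimide (NEM) has to be there during labelling. Conveniently, zinc largely shields its ligands from NEM while leaving them able to capture the probe. I'll mix 10 µL of each fraction, diluted alike so that the peak is 0.2 mg/mL, with 10 µL of fresh 40 mM NEM. After 10 minutes at room temperature, I'll add 10 µL of 3 µM probe, wait only 2.5 minutes, and add non-reducing sample buffer.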